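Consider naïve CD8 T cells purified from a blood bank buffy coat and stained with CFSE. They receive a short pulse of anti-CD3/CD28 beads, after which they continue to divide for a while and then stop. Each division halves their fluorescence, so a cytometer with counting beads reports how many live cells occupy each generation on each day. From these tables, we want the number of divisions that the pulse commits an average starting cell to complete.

Most people would first block IL-2 and add nothing, since secreted IL-2 varies with donor and density. The arithmetic shows why this falls short.

A founder that divides i times yields 2^i descendants. Thus N_i live cells in generation i represent C_i = N_i/2^i founders. The sum ΣC_i, compared with baseline, measures survival, and the mean division number is

M = Σ(i × C_i)/ΣC_i.

The burst is summarized by the maximum of M, which can only be established once division has leveled off. By then, IL-2 deprivation has shrunk every C_i, leaving a ratio of small, noisy counts. We need a medium that preserves ΣC_i without shifting M.

Adding IL-2 on top of IL-2 and CD25 blockade does this, even at roughly threefold the neutralizing capacity. That property is empirical. Residual signaling through the receptor's beta and gamma chains might support survival alone, but this is unproven. The procedure follows.

1. Give labeled cells one bead each and 100 U/mL IL-2 for 42 hours.
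2. Remove the beads, wash twice, and count to fix the baseline.
3. Resuspend in complete medium with 31.6 U/mL recombinant human IL-2, 5 µg/mL MQ1-17H12 anti-IL-2 and 1 µg/mL basiliximab.
4. Run antibodies alone to test whether the supplement shifts M, and medium alone to expose endogenous IL-2 effects.
5. Measure every N_i daily for four days, and take the maximum M from the supplemented culture.

The doses derive from one laboratory, so test both requirements. Late ΣC_i should exceed that with antibodies alone, while M should agree wherever both are measurable. Myc, which regulates division duration, should decay alike. If M rises, decrease the IL-2. Other antibodies, memory cells or weaker stimuli need fresh validation, and nothing here can be assumed without CD25 blockade.

Finally, this medium masks differences in IL-2 production, so it cannot settle donor survival comparisons alone. Differences confined to plain medium call for supernatant IL-2 and surface CD25 measurements.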